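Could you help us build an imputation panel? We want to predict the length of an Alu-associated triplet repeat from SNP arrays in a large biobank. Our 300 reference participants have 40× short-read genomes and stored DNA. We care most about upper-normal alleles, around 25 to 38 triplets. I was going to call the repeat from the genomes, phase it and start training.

Those calls would arise from the few reads crossing each long tract. Within an Alu, they can be wrong for most upper-normal carriers, and your panel would inherit the errors. Your locus's rate is unknown, so plan this way.

1. Use the genomes to phase SNPs.
2. Deeply sequence long-read amplicons from every reference participant, however confident their original call.
3. Hold the basecalling model constant, because depth cannot cancel its bias.
4. Check a subset by fragment analysis before accepting the counts as training truth.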